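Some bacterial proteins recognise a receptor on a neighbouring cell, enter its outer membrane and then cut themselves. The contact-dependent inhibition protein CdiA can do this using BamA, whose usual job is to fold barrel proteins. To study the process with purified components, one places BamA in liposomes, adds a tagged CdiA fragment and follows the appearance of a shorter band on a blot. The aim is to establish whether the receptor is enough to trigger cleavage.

Make the liposomes from DMPC (14:0 phosphatidylcholine). E. coli polar extract seems the natural choice because BamA folds barrels in it, but expect no detectable CdiA cleavage there. CdiA appears to dock on BamA and then insert itself, so a lipid that suits BamA's catalysis need not suit CdiA. The useful range is narrow. Saturated C10 and C12 phosphatidylcholines work less well than DMPC, while longer or unsaturated ones fail, as do short-chain PE and PG.

Reconstitute at about 600 lipids per BamA, and prepare empty liposomes alongside. Incubate 2.5 µM BamA with 1 µM CdiA, freshly diluted from urea, at a steady 25 °C for four hours. Blot for an N-terminal tag and calculate cleaved/(cleaved + uncleaved).

A thin bilayer might seem to invite receptor-independent insertion, but the background is modest. Expect around a tenth to cleave in empty DMPC, compared with two-thirds or more with BamA. This guidance rests on one CdiA fragment in membranes without lipopolysaccharide, so for other pairs compare lipids with and without receptor.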